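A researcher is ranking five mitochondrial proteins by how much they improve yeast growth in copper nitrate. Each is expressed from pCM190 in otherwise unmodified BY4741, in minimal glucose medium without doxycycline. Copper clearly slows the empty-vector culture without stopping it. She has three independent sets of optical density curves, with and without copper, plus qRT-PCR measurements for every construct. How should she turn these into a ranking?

During exponential growth, optical density follows OD(t) = OD(0) × exp(μt). Setting OD(T) = 2 × OD(0) gives μ = ln(2)/T, where T is the doubling time.

Added protein raises μ only if it relieves a limitation. That condition can fail in Hap1-proficient hosts such as W303, where ferredoxin gives no visible copper protection, perhaps owing to spare capacity. Antioxidant mutants can also mask or reverse protection. Her host, however, is ordinary BY4741, which is already Hap1-defective and retains its antioxidant genes. No change of strain is needed, and the usual comparison applies.

For each experiment, the improvement in copper is therefore

Δμ = ln(2)/T(construct) − ln(2)/T(vector).

A common promoter does not ensure equal expression, so she also calculates Δμ/F, where F is fold overexpression from qRT-PCR. She averages across the three experiments and ranks the constructs, reporting both quantities with their spread. The same subtraction for untreated cultures shows whether any advantage is specific to copper.

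The leading proteins then proceed to iron-55 loss measurements, since improved growth alone cannot distinguish a damaged protein from a helpful pathway neighbor.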